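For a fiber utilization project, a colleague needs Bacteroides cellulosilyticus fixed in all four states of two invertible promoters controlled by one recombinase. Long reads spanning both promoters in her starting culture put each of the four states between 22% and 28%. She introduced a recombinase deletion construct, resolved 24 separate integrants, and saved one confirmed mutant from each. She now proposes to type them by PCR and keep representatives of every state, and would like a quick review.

Her plan is sound. Deletants miss combinations when the starting orientations are heavily skewed or the clones share an integrant, and that is when temporarily restoring the recombinase on a plasmid helps. Here all four states are common and the mutants arose independently. Even a state at 22% needs only ln(0.05)/ln(0.78), about 12 clones, for a 95% chance of recovery, so 24 will very likely cover all four. She should type them as proposed, restreak representatives, and confirm that each promoter keeps a single orientation after passage.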